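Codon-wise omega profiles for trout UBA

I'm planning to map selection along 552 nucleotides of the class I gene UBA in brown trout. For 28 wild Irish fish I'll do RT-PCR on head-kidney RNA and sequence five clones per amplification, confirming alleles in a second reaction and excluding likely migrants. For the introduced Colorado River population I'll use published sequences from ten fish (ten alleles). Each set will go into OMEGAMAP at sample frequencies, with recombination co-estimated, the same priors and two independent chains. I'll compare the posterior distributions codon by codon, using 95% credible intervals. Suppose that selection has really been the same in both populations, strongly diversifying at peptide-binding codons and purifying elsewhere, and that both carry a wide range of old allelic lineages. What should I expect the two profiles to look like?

OMEGAMAP estimates omega from the pattern of synonymous and nonsynonymous variation among the sequences, allowing for recombination. At a class I locus with old lineages, most of that variation accumulated long before these populations separated. Both sets therefore record a long history of selection on the same protein, and a recent introduction does little to erase it if diverse lineages were carried over.

The samples are unequal, with up to 56 gene copies from Ireland against ten alleles from Colorado, so it is reasonable to ask whether that could create an apparent difference in selection. It could if the smaller set held so few substitutions that its posterior stayed close to the prior. Ten widely divergent UBA alleles, however, differ at many positions and already span many of the deep branches of the genealogy. Additional fish increasingly contribute repeats or close relatives of alleles already seen, so information grows much more slowly than sample size. The smaller sample should mainly cost precision, and your credible intervals will show that. Some Colorado estimates may sit a little closer to the prior, especially at nearly invariant codons, but strong peaks should survive.

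You should expect two closely similar profiles. Omega should lie below one over most of the sequence and rise well above one at or around the same peptide-binding codons in the α1 and α2 domains, with block fitting spreading some peaks over neighbouring sites. The Colorado intervals will be somewhat wider, and a few weaker peaks may clear one only in the Irish set, which does not amount to a difference between populations. Peak heights will not match exactly, but the 95% intervals should overlap at nearly all of the 184 codons, with no convincing sign of stronger selection in either population.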